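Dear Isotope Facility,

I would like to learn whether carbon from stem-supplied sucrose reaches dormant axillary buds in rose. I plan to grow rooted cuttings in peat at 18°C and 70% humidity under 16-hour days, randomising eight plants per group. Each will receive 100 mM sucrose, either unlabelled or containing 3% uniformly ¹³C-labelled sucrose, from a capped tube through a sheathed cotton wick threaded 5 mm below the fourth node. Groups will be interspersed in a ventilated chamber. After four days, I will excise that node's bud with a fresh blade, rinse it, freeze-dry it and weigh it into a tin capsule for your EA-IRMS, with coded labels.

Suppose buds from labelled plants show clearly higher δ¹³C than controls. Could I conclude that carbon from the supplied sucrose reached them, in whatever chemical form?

Let's follow a labelled sucrose molecule out of the tube. It travels along the wick into wounded stem, where it may enter the transpiration stream, be loaded into phloem or be split by invertase. Over four days, its carbon may become starch, amino acids or carbon dioxide. A dormant bud draws little of this, so uptake could be weak, but that threatens a negative result, and we are supposing a clear positive.

Could the molecule reach the capsule without entering the bud? With the wick only 5 mm away, solution creeping over the bark deserves thought. However, the wick is sheathed, the tube is capped, the blade is fresh, and rinsing removes soluble surface sugar. Carrying over labelled stem is also conceivable, but a rose bud is distinct enough for ordinary careful excision to make that risk small.

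Now suppose the molecule is respired and its carbon refixed. Any gas escaping into the ventilated chamber is heavily diluted, and the interspersed controls breathe the same air. Carbon dioxide travelling within the stem and fixed in the bud still came from the supplied sucrose, so it satisfies your claim. The same holds if microbes in the wick transform the sugar first.

Meanwhile, the bud experiences a nearby wound and extra sugar, which might nudge it towards growth or shift its natural isotope ratio. Controls receive both, however, and your conclusion concerns arrival in these buds, without requiring that their dormancy stayed unchanged. The feed sits at roughly 2,700 per mil above background, so supplying just one percent of bud carbon would add roughly 27 per mil, far beyond plausible fractionation during metabolism or drying.

I would go ahead as planned. With clearly higher δ¹³C than controls, we can be highly confident that carbon from the supplied sucrose reached the buds in some chemical form, and the risk of an artefact producing that result is low.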